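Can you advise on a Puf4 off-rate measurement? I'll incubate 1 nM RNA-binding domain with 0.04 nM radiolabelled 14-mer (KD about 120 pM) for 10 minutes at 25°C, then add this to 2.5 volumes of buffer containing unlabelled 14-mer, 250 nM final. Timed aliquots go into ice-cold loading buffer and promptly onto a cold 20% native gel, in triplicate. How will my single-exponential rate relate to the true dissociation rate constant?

Let's follow the labelled RNA. With 1 nM protein and a KD of 0.12 nM, about 90% is bound at equilibrium. Falling short of that in ten minutes would only reduce our starting signal.

We then dilute 3.5-fold, leaving about 0.29 nM protein and 0.011 nM label. Dilution alone would allow plenty of rebinding, so the chase matters. At 250 nM it exceeds protein nearly 900-fold and leaves roughly 0.29 × 0.12/250 nM free, or 0.14 pM. That is about a thousandth of KD, so rebinding runs at roughly 0.1% of the dissociation rate. Released label effectively stays free.

Next, each aliquot is chilled and enters the gel. Cold slows dissociation, and the chase travels with the sample, preventing fresh binding in the loading buffer. Some complex may be lost during cooling or electrophoresis, but with consistent handling every time point loses about the same fraction. That changes the amplitude and leaves the decay constant intact.

Our single-exponential rate should therefore equal the true dissociation rate constant at 25°C in this buffer, within experimental error, with no correction for rebinding. We should keep the chase buffer at 25°C, sample over about five half-lives, and fit both amplitude and baseline.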